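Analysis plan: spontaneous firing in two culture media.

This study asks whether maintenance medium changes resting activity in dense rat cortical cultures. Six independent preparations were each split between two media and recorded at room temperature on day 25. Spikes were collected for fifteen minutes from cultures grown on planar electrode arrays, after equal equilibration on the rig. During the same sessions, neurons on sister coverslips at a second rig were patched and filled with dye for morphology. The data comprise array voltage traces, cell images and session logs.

The usual approach is to count spikes across the whole recording and divide by its duration. Its flaw appears when a pipette has just approached or sealed onto a neuron in the recorded network. That mechanical stimulus can spread a calcium wave over hundreds of micrometers and leave responding cells more excitable for minutes. In such experiments, measurement should begin 5 to 10 minutes after the last attempt, with 10 preferred.

Here, all patching took place on sister coverslips at another rig. No pipette approached the array cultures, and no cells connect them to the patched ones. We will therefore analyze the full recordings without reference to seal times.

1. We will code the files so that the analyst does not know the medium.
2. We will band-pass filter the traces from 300 to 3,000 Hz and detect spikes at five times each electrode's estimated noise standard deviation, with identical settings throughout.
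3. We will remove faulty electrodes and document each exclusion before decoding the groups.
4. We will calculate each electrode's rate as its spike count divided by 900 seconds. Electrodes with at least five spikes per minute will count as active.
5. We will average across all working electrodes to obtain one primary value per array. We will also report the active fraction, so that a loss of active sites can be distinguished from slower firing.
6. We will average arrays within each medium and preparation, then take the difference between media for each preparation. The preparation is the independent replicate.
7. We will plot all six differences and report their mean with a 95% confidence interval, calculated as the mean ± 2.571 × SD/√6, where SD is the standard deviation of the differences.

Rates will be reported per electrode, because one electrode may detect several neurons. The dye fills will be summarized separately.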